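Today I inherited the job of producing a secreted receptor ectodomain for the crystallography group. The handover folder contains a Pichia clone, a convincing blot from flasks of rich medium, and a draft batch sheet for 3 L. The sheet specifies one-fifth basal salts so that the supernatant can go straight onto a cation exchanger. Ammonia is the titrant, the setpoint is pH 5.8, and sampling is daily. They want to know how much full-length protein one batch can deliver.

Where does the nitrogen come from on this sheet? It all enters as base, and the opening stock depends on how much phosphoric acid needs neutralizing. I would be starting near 70 mM ammonium instead of the standard 350, with a controller that cannot sense a shortage.

My concern is how fast things could go wrong. Under these conditions, proteases can wipe out the product between one day's sample and the next. I am therefore writing 15 g of ammonium chloride, or 5 g/L, into the initial charge, ahead of the ammonia.

That probably costs us direct loading, since it adds around 12 mS/cm at the outset. I can diafilter a salty harvest, but I cannot reassemble digested protein. I'll trim the dose only after a side-by-side run shows that the ectodomain survives with less.

The link to nitrogen starvation is only a hypothesis, so I'll track ammonium every few hours from the glycerol feed and keep matching supernatants. Reducing gels on those will set my harvest time.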